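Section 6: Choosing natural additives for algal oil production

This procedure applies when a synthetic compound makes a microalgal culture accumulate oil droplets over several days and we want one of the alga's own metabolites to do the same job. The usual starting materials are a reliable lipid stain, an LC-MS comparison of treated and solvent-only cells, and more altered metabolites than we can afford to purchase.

Steps 4 and 5 matter most. Simply buying the strongest accumulators favors side effects and overlooks signals that leave the cell.

1. Obtain a compound with a similar structure or the same target, and confirm that it induces no oil. Check that it reaches its target, since otherwise it cannot reveal irrelevant responses.

2. Profile cells and culture fluid together from baseline, solvent, inducer and inactive-compound groups. Six replicates is a reasonable start. Use a pilot expression time course to harvest before droplets develop, so that you avoid measuring their consequences.

3. Discard medium ingredients and changes shared with solvent. Carry forward significant shifts in either direction, because export can drain cells of an active molecule.

4. Apply ANOVA and Tukey's test to the three treatments. Assign highest priority where the inducer differs from both controls and the inactive compound matches solvent. Place other differences between the compounds next. Put shared shifts last, however large, because they also occur without oil accumulation.

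5. Integrate every candidate by mass and retention time in the raw fluid data, with no intensity floor, because dilution can defeat automatic peak picking. Upgrade anything rising outside, including metabolites falling inside. Keep undetected candidates. If no suitable inactive compound exists, rank on this evidence and save places for both directions.

6. Test the exact leading molecules in a dilution series, recording oil and viability. Reserve class representatives for lower priorities, since small structural differences can abolish activity.

7. Compare hits with close relatives and degradation products to establish which molecule acts.

8. Distinguish production from depletion by measuring the biosynthetic enzyme and tracing labeled precursors. Label every building block, as a large internal pool can swamp one label. Exclude leakage from damaged cells before reporting secretion.

The supporting evidence is narrow and comes from animal cell culture. Many decreases will reflect consumption or slower synthesis, so rely on steps 6 and 8 for confirmation.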